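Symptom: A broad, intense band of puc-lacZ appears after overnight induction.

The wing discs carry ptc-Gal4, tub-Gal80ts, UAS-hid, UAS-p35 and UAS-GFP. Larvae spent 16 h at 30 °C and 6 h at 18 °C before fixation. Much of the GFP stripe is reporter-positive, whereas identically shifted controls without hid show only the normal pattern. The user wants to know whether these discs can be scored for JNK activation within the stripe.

Score the discs as they are. Long hid pulses cause trouble when cells progress far into apoptosis and lose the reporter, so that only survivors appear to respond. That situation calls for about 6 h of induction and 6 h of recovery. This genotype includes p35, however, which blocks death, and the resulting undead cells retain reporter expression. There is no need to shorten the pulse. Outline the GFP domain, measure β-galactosidase using the same imaging settings as for the controls, and read the increase as JNK reporter activation.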